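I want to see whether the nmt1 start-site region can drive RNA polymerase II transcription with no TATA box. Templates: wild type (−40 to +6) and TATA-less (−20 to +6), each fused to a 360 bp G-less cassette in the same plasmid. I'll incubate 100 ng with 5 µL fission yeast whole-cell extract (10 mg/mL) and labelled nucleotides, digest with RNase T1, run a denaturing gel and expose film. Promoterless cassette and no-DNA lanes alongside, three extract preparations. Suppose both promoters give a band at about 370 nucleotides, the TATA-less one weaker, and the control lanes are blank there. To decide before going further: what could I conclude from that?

A G-less cassette reports any RNA that crosses it, whichever enzyme made it, and whole-cell extract contains polymerases I and III and probably some mitochondrial polymerase as well as polymerase II. RNase T1 also trims transcripts that start elsewhere in the plasmid to about cassette length, so size alone would not establish promoter activity.

The promoterless lane deals with most of this. It has the same backbone and cassette, so read-through, initiation at nicks or starts within the cassette by any polymerase should show up there too, and it is blank. The blank no-DNA lane excludes labelling of something already in the extract. The band therefore depends on the nmt1 insert.

For another polymerase to be responsible, those 26 base pairs would have to happen to supply a promoter for it. Polymerase I needs its ribosomal DNA promoter. Polymerase III normally needs dedicated promoter elements, and in fission yeast also relies on an upstream TATA box, which is just what this construct lacks. The mitochondrial enzyme recognises its own short motif, and there is no particular reason to expect a working copy here. This fragment is the natural start site of a polymerase II gene, and the signal drops when the region carrying its TATA box is removed, as expected for that enzyme. An α-amanitin lane would make the assignment formal, but I would not expect it to change the reading.

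If the pattern holds across the three extracts, I can conclude that the −20 to +6 region is enough to direct transcription in vitro without a TATA box, very probably by polymerase II. The −40 to −21 stretch containing the TATA box raises output but is not essential. That is consistent with an initiator-like element around the start site, and is a sound basis for going on to mutate the region and find which bases matter.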